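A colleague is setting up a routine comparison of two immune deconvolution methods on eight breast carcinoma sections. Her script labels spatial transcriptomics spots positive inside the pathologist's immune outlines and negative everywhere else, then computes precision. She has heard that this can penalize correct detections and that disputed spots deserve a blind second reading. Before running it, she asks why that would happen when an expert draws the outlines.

Review: It happens because manual annotation is often not exhaustive. On breast cancer sections, an expert can mark genuine infiltrates and leave others entirely unmarked. The script turns that silence into a negative label, so a method loses precision for finding real immune cells.

Her positive labels should stay. Before tallying errors, she should pull out each method's unmarked spots with predicted immune proportions more than 1.5 interquartile ranges above the upper quartile. These go into a shuffled set with the same number of random other spots from each slide and some annotated immune spots. A second pathologist, who sees no groups, predictions or outlines, rates a 100 × 100 micron H&E crop of each from 1 to 3 for low, middle or high infiltration. This works because dense lymphocytes are recognizable in the stain. A one-sided Wilcoxon rank-sum test shows whether the candidates exceed the random background, and the annotated spots provide the standard for an accepted infiltrate.

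I recommend holding the ranking until the grades return, then computing both precisions with the same confirmed omissions excluded.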